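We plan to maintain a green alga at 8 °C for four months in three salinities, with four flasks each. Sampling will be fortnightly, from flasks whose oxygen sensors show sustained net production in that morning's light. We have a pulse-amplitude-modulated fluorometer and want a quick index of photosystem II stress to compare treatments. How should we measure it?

The obvious choice, Fv/Fm, reports what a system could do at an early step, and such measures flatter it when later steps have failed unnoticed. After long incubation, algae can show about 0.5 with no measurable electron transport. Where activity is otherwise unknown, it takes a rapid light curve to claim more than persistent variable fluorescence.

Your sampled flasks, however, will be producing oxygen that very morning. That requires sustained electron flow from water through photosystem II, and with transport confirmed, the ratio is a useful stress indicator.

So use it as usual. Sample at a fixed hour, dark-adapt everything for the same period, say twenty minutes, and calculate (Fm − Fo)/Fm. Compare salinities with flasks as your replicates, reading lower values as greater stress.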